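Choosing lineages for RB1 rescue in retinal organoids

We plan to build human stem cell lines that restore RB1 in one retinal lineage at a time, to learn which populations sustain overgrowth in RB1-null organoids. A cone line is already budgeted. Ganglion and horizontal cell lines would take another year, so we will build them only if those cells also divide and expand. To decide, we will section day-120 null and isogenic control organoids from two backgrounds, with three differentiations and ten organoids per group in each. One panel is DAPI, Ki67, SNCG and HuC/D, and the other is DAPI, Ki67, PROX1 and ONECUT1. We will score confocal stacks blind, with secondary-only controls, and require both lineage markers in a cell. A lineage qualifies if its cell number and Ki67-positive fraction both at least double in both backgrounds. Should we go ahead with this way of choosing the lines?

Your decision depends on whether a dividing cell with two lineage markers really belongs to that lineage. The other likely problems are well covered. Isogenic controls, two backgrounds and repeated differentiations guard against line and batch effects, while confocal stacks limit the chance of assigning a neighbor's Ki67 to the wrong cell. Ganglion cells are usually dwindling by day 120, so better survival could resemble expansion, but your Ki67 requirement helps there. Likewise, requiring more cells guards against cycle entry that simply ends in death.

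Identity is less secure, because these markers get their meaning from normal retina. By day 120, I would expect null organoids to contain many proliferating cone precursors, and these can lose differentiation and switch on neuronal or ganglion-associated genes. SNCG and HuC/D could therefore appear together in cone-derived cells. The horizontal pair has a related weakness, since ONECUT1 is expressed in progenitors that make both cones and horizontal cells, and PROX1 can occur in dividing progenitors too.

Requiring two markers offers little protection when one abnormal state can turn on both. Secondary-only controls would not reveal this, because the staining would be real, and the isogenic controls would largely lack the abnormal population. With true ganglion and horizontal cells scarce and almost never dividing in controls, even a small share of a large cone-derived mass could double both your measures in both backgrounds. Neither panel has a marker that would expose it.

I can't say how often this will happen in your organoids, but I am fairly sure the risk is too large to stake a year on. I would change the panels before using them to choose lines. Add CRX to each, in the same section, using a fifth channel or a restaining round, so that photoreceptor identity is tested in the very cells you score. Then apply your doubling criteria only to CRX-negative cells carrying both lineage markers. Go ahead with the cone line meanwhile, and build either extra line only if its lineage still qualifies.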